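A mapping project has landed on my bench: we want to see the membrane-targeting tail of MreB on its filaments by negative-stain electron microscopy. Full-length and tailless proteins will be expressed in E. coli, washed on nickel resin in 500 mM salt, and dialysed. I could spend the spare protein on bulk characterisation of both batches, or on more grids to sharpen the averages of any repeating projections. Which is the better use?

Sharper averages would give me a better outline, but no information on composition. Any neighbour with the right outline gets admitted under the target's name. Bird pathologists can mistake a blood vessel stuffed with small parasites for a single giant one, because its wall resembles a capsule.

The natural neighbour of a membrane-targeting tail is lipid. If some clings at every repeat, averaging will reinforce it, and I will confidently label it as tail. The tailless control would seem to agree, having lost both the anchor and anything anchored.

This is conjecture for MreB. Still, images of yeast septins suggest that bacterial lipid can outlast detergent lysis, high-salt washing and two affinity columns, then pose as periodic domains. The spare protein therefore goes to direct lipid tests. I'll extract each construct and the dialysis buffer with chloroform and methanol, and run thin-layer plates against phosphatidylethanolamine, phosphatidylglycerol and cardiolipin standards. If they are positive, I'll try CHAPS on the resin, dialyse it away, and confirm that lipid has fallen and filaments still form before making more grids.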